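A weak side effect becomes a strong one when its source is present in great excess. Phosphate binds only feebly to KPC-2, an enzyme that breaks down antibiotics, but at buffer strength it competes with substrate and makes the enzyme seem inefficient.

Likewise, iodixanol is used in large amounts to improve imaging through gels. Stirred into unset collagen, it blocks fibril formation at a fraction of the optically useful dose. Both substances are chosen for one physical or chemical property, and bring others along.

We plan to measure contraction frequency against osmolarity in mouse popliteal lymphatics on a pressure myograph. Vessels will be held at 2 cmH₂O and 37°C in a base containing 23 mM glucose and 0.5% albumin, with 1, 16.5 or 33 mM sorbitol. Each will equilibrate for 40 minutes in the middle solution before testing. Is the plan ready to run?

Two supporting ingredients are concentrated enough to question. Glucose, like phosphate, sits unvaried in every solution. At 23 mM it cuts these vessels' frequency by roughly 40%, and can nearly stop them at low pressure. Sorbitol, like iodixanol, is meant to adjust a physical property. It slows rat diaphragm lymphatics by a fifth to a half at the upper two doses, independently of osmolarity. If mouse vessels respond similarly, which is untested, the plan would show spurious osmotic slowing from an already depressed baseline.

Revise it first. Reduce glucose to about 5 mM, or a level shown to give the same frequency, and replace sorbitol with mannitol. Measure the new base's osmolarity and add about 1 mM mannitol per missing mOsm. Compare the mannitol control with equally osmolar, non-suppressive glucose-only saline to find how long frequency holds. Rat diaphragm allows only about 20 minutes, so move the 40-minute equilibration into the glucose-only solution, and keep baseline and test within the period you establish.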